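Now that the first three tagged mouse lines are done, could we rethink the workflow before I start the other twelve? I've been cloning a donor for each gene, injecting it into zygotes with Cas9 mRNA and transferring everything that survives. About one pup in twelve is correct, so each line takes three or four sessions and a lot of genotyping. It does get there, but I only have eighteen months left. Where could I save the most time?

Your biggest saving is in raising the knock-in rate so that most lines take one or two sessions. I'd switch to Cas9 protein with synthetic guides and order the donors, which also removes the cloning.

For small tags, use single-stranded oligos with 40 to 60 base arms and electroporate zygotes, starting around 4 µM RNP and 200 ng/µl donor. For fluorescent proteins, inject long single-stranded DNA with roughly 100 base arms into the pronucleus, at about 10 ng/µl with 30 to 50 ng/µl Cas9. Cut within about 10 bases of the insertion site and make sure the edit destroys the target. Rates vary by locus, but 20 to 40% is a reasonable hope.

For inserts beyond about 2 kb, or stubborn loci, try two-cell injection with a double-stranded donor. AAV donors with RNP electroporation are attractive if injection time is limiting and the insert plus arms fits within about 4.5 kb.

Test each design on about 20 blastocysts before transferring, since that exposes a failure in one week instead of six. Order all twelve designs once the first two work, run them in overlapping batches of three or four, and screen pups by junction PCR, reserving full sequencing and copy number for positives and their F1s. Aim to finish injections by month nine, leaving time for repeats and breeding.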